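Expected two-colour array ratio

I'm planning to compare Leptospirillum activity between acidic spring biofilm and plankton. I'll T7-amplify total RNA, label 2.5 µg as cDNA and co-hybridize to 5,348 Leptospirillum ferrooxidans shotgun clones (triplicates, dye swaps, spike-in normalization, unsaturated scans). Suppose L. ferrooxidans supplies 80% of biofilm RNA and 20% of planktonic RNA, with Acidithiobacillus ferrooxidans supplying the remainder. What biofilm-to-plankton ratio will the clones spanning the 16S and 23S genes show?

With perfectly specific probes and similar rRNA fractions in both species, you would get 80/20, or 4. However, long shotgun clones spanning 16S and 23S contain stretches that are nearly identical across bacteria. Although these organisms are distant enough for most protein-coding clones to discriminate, abundant Acidithiobacillus ribosomal cDNA will bind those conserved stretches, adding most to the plankton channel.

If it binds with efficiency c relative to the Leptospirillum cDNA, the ratio becomes (80 + 20c)/(20 + 80c). An efficiency of only 0.1 gives 2.9, 0.25 gives 2.1, 0.5 gives 1.5, and equal binding gives 1. Substantial cross-hybridization is likely with probes like these. Dye swaps, spike-ins and unsaturated scans won't correct it, because the extra signal is real bound cDNA.

Expect a ratio well below 4 and compressed towards 1, roughly 1 to 2 depending on stringency and the clone. These spots will partly report total bacterial rRNA, so a flat ratio would not mean equal Leptospirillum abundance or activity. Don't use them to normalize for its share of the RNA. Measure that with species-specific RT-qPCR or short probes against variable regions, and hybridize pure Acidithiobacillus material to identify the affected clones.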